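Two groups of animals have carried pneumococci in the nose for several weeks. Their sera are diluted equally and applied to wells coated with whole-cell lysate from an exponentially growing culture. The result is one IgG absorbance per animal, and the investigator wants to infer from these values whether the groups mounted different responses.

Add a second coating made from a strain that forms good biofilms, grown as a biofilm, and read every serum on both. The reason follows from how absorbance arises.

Below saturation, corrected signal is roughly S = Σ cᵢaᵢ, where cᵢ is the amount of antigen i coated and aᵢ is the antibody activity against it. The group difference is then ΔS = Σ cᵢΔaᵢ. Carriage sets the a terms through biofilm-like growth, whereas your culture sets the c terms. For an antigen scarce in broth, cᵢ is small, so even a large Δaᵢ barely registers. Matching total protein cannot repair this mismatch in composition.

To supply those antigens, confirm biofilm formation with crystal violet and harvest washed, adherent cells after 24 hours of static growth. Lyse them and mid-log cells identically, and coat each at 2 µg/mL. Include naive sera. Report both signals and R = S(biofilm)/S(broth), which becomes unstable as its denominator approaches zero. Evidence is sparse and no general value of R is established, so measure it before accepting equal responses.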